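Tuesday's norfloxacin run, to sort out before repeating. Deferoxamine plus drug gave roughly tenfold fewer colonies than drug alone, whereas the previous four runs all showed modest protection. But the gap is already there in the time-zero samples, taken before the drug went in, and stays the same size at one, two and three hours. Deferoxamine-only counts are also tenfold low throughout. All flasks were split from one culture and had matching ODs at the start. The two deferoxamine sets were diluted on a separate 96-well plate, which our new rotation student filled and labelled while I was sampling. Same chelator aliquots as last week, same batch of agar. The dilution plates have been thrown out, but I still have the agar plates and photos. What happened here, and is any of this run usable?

This is almost certainly a dilution or labelling error on the separate 96-well plate, most likely one extra tenfold step or labels shifted by a row. The gap precedes the drug, stays constant and affects both sets on that plate despite matching ODs, which argues strongly against biology.

1. Ask the student to walk you through the layout and volumes, particularly whether the first well held neat culture or was already diluted tenfold.
2. Check the agar labels and photos for roughly tenfold steps between dilutions. Consistent steps fit a single offset, whereas a wrong volume in every well would compound along the series.
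3. Divide each count by its own flask's time-zero count, which cancels a constant error.

The run is usable as relative survival, provided the colony numbers are countable and the steps are consistent. Note the anomaly, and don't multiply the absolute counts by ten unless you can confirm the mistake. However, a constant gap means the normalised curves will overlap, so this run shows no evident protection. Report it alongside the other four, since a modest effect can disappear in counting noise.

For the repeat, use a written plate map, mark the neat row and distribute the treatments across dilution plates. Having you both dilute the same time-zero sample will reveal any difference in convention.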